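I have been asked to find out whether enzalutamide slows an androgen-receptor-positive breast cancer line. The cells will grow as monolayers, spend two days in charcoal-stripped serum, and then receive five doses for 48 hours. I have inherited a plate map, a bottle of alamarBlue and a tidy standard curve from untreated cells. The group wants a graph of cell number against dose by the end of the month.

I should build that graph from DNA content or counts, and run alamarBlue alongside in matched wells at every dose. Fluorescence depends on how much dye each cell reduces as well as on how many cells there are. In androgen-deprived prostate cancer monolayers, two days of enzalutamide can lift the signal while DNA and ATP hold steady or dip. That evidence is narrow, and I cannot assume breast cells behave alike, so my pilot has to tell me.

The inherited curve cannot settle this because those cells never met the drug. Wells of drug and dye alone cannot either, because the effect needs cells.

I will confirm the linear range, add matched ATP wells and look at morphology. After subtracting blanks, I will divide each readout by its stripped-serum vehicle value and calculate R = relative fluorescence / relative DNA. If R stays above one across independent experiments, I will report greater reducing activity per unit DNA. If it stays near one, I can use the dye for this drug in these cultures.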